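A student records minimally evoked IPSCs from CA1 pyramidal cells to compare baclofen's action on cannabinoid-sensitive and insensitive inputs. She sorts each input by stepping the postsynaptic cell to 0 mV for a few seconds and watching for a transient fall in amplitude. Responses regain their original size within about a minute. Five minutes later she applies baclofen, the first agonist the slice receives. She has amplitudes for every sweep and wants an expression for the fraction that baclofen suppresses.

Let A be the original mean amplitude and r the fractional suppression left over from classification, so that baclofen acts on A(1 − r). Prolonged exposure to lipophilic WIN-55,212 leaves r substantial, which is why screening with that drug calls for a short pulse and a fast wash. This student used briefly released endocannabinoids, and the response recovered, so r is effectively zero. With fractional baclofen suppression b, the measured mean is therefore B = A(1 − b). The ordinary formula, b = 1 − B/A, applies directly, with failures counted in both means.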